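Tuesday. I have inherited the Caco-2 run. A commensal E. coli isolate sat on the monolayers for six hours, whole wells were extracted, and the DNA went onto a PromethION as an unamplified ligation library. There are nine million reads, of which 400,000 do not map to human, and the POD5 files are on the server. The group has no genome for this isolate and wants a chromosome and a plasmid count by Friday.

My first impulse is to assemble the 400,000, but all I know about them is that they didn't map. Human repeats and poor reads land there too, and could outnumber the bacterium. I might get a knotted graph and count circularised repeats as plasmids.

I need positive evidence of origin. The library is native, so E. coli reads should retain Dam 6-methyladenine, which human DNA lacks and which I can call without a bacterial reference.

I'll basecall the POD5s with a 6mA model, preserve the MM/ML tags, and remove matches to a complete human genome plus mitochondria. At each remaining read's Dam sites, above 0.8 will mean methylated and below 0.2 unmethylated. A read goes forward with at least three such calls, half or more methylated. That threshold is provisional, so I'll tune it until human reads almost never pass. Only then will I estimate depth and assemble.

Each plasmid I report must be methylated and unlike human repeats. Small ones could miss the filter, so I'll search the rejects and request PCR on any candidates.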